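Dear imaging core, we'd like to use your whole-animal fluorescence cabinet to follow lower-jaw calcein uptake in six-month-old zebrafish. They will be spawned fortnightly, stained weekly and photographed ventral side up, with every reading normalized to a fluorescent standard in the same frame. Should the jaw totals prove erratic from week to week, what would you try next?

Most people would blame the lamp, but your in-frame standard already corrects for its drift. We would look instead at the assumption that one label means one tissue. Where a marker has other owners, their contribution gets booked to the famous one. A mouse line known for deleting genes in brain astrocytes, for instance, also acts in the cells wrapping tongue nerves.

Our cabinet adds skin and bone together, so it should overstate uptake by a varying amount. Calcein stains the dead, keratinized caps of the jaw's breeding tubercles, which can go dark within a day of shedding, especially after spawning, and stain again 7–14 days later.

Bring a few fish to the confocal. Take stacks from the skin into the dentary, locate the surface by reflection, and mask the epidermis before projecting. If caps are responsible, masked values should be steadier than unmasked ones, and you should move the series there.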